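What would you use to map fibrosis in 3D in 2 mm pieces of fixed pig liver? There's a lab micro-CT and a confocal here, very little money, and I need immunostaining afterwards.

I'd use the confocal, with a fluorescent collagen stain and ethyl cinnamate clearing. It's cheap and shows fine fibres, whereas the usual iodine stain for micro-CT distinguishes collagen poorly.

Liver is pigmented and hard to image through 2 mm, so cut ordered slices about 500 µm thick, and reserve one untreated from each piece for immunostaining. Dehydrate the others through graded methanol, and bleach overnight at 4 °C in 5% hydrogen peroxide in methanol. Wash in pure methanol, then stain overnight with Fast Green FCF in methanol, trying around 1–5 µg/ml first. Keep this step water-free, since the selectivity for collagen depends on it. Rinse, transfer to absolute ethanol, and clear in ethyl cinnamate for a few hours. Use glass or polypropylene, because it attacks polystyrene.

Image in a sealed coverslip chamber with a 10× objective and 3–5 µm steps, exciting Fast Green at 633 or 640 nm and using autofluorescence at 488 nm for the parenchyma. Flip the slice if the signal fades with depth. Fiji will handle stitching and collagen volume fraction.

Afterwards, wash out the clearing agent in ethanol, embed in paraffin and immunostain with your usual retrieval. Run one spare piece through everything first, since methanol and peroxide damage some epitopes. Chromogenic detection avoids both liver autofluorescence and leftover dye fluorescence. Check the collagen pattern against picrosirius red on a neighbouring section.

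Micro-CT is better if the pieces must stay whole and you mainly need thick septa. Pilot one unstained in paraffin, with excess wax trimmed, at about 40–50 kV and 2–3 µm voxels, using drift correction and phase retrieval. Scans take hours and liver contrast can be poor, but immunostaining is usually unaffected. If septa are too faint, borrow a freeze-dryer that tolerates ethanol, since air gives more contrast than wax. Acidify with acetic acid, wash in PBS then ultrapure water, dehydrate in ethanol, snap-freeze and lyophilise. Scan dry, then rehydrate and embed for immunostaining. Architecture largely survives, but pieces can shrink to two-thirds of their length. Results vary between labs, so check septa and every antibody against a conventionally processed piece.

Phosphotungstic acid shows collagen more strongly but can compromise antibody staining. If neither instrument works, register serial picrosirius sections, saving those in between for antibodies.

Include healthy controls and several pieces per animal, because normal pig liver has prominent collagen septa and a 2 mm piece spans only a lobule or two.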